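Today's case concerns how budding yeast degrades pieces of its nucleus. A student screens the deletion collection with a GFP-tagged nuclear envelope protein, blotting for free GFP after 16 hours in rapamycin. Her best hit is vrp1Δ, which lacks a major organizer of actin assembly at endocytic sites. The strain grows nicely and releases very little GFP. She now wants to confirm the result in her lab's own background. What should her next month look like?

She should plan around acute depletion and an early readout, because her new knockout will probably be sick. Losing Vrp1 normally causes poor, temperature-sensitive growth, so that nice growth is a warning. Passaging a sick strain selects for suppressors, which can restore fitness while leaving the screened defect. A remake has no such protection, and severe actin-patch mutants tend to die during overnight rapamycin. A bigger flask won't save her, since death itself confounds reporter delivery and cleavage.

First, she spots the collection strain, its parent and fresh knockouts at 25 and 37 °C. If only the fresh ones are temperature sensitive, she plans from their behavior. That pattern suggests suppression, although it identifies no mutation. Next, she counts dead cells early and late in treatment and chooses her window before scaling up. I can't give you a dependable death rate, so she must measure it. If the cells survive, she keeps the overnight blot.

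If they die, she attaches an auxin-inducible degron to the protein. A starting recipe is 250 µM auxin for 90 minutes, followed by 200 ng/mL rapamycin. Alternatively, she can pretreat with 250 µM CK-666 to inhibit Arp2/3. Either way, she confirms that the protein or its function is gone.

Can she now go overnight? No, because acute inhibition can kill over that span too. She scores the percentage of Atg11 puncta that overlap the cargo receptor at zero and three hours, including vehicle controls and auxin-treated cells without the degron. That timing comes from ER-phagy, where the receptor is Atg40, so she must check that controls show a rise with her receptor, Atg39.

Overlap reports only an early step. For degradation, she uses milder mutants of the pathway, dividing free GFP by free plus fused GFP and normalizing to wild type. Finally, she checks GFP-Atg8 cleavage to exclude a general autophagy failure.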